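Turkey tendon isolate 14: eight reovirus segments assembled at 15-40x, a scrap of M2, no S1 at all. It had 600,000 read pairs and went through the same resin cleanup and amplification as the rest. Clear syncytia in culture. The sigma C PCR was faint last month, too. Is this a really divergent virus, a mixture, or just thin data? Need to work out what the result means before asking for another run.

Thin data is my best bet, possibly hiding a divergent S1. That depth implies under 1% viral reads, so segments could drop out. However, S1 and M2 are the most variable segments, and the faint PCR fits either low titre or primer mismatch. Syncytia suggest S1 is present, since it encodes the p10 fusion protein.

1. Search all contigs and unmapped reads with DIAMOND against diverse sigma C, p10, p17 and muB proteins. Well-covered, distant hits mean divergence, while scattered close matches mean thin data.
2. Remap to the eight segments. Without consistent mixed bases, a mixture is unlikely, though minor strains could escape detection.
3. Compare conserved-target RT-qPCR with your other isolates. A late Ct supports low titre.
4. Map to the host, including rRNA. Resin and amplification alone usually leave field isolates grown in chicken cells dominated by host reads.

If S1 reads appear, request about five times the depth. Otherwise, rebuild the library, depleting host rRNA before reverse transcription if it dominates, and passaging once first if the Ct is late. Meanwhile, report S1 as not recovered.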